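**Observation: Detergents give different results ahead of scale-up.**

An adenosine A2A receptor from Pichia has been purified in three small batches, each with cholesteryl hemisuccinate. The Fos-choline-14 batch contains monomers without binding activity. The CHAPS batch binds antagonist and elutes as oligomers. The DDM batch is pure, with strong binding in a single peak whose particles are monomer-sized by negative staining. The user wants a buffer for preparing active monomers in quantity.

Such patterns arise because detergents differ in how thoroughly they strip lipids and separate proteins. A harsh one can release single receptors while damaging the binding site. A mild one can spare the site while leaving receptors clustered, probably with residual membrane lipid.

This becomes a problem when no single detergent delivers both the correct size and activity. In that event, it is worth adding 0.1% CHAPS to an equal or greater weight of Fos-choline-14, avoiding the CHAPS-heavy blends that favor oligomers. Here, however, DDM already yields pure, active monomers, so a blend has nothing to repair.

**Action:** Scale up in DDM as usual. Retain the pilot's buffer, sterol content and ratio of detergent to membrane protein. Clear the extract by ultracentrifugation, perform affinity purification and gel filtration with DDM above its critical micelle concentration, and collect the monomer peak.

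Finish with a saturation binding curve. Multiply Bmax in pmol/mg by receptor mass in kDa and divide by one million to estimate the active share of the new batch.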